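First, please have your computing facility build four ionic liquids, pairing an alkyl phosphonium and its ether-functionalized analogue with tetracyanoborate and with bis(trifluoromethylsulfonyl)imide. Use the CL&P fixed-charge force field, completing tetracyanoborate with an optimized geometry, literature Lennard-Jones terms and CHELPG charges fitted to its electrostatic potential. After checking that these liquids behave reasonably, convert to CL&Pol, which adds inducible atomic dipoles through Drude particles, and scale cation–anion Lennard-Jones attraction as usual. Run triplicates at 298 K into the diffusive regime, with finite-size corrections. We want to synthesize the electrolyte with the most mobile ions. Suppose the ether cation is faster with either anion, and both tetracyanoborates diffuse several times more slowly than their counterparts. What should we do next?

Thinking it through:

A severalfold slowdown with tetracyanoborate would be surprising. This anion is compact and weakly coordinating, and its common imidazolium salts are less viscous than their bis(trifluoromethylsulfonyl)imide counterparts. A phosphonium cation could shift that order, but such a large reversal needs explaining before it guides synthesis.

Sampling is an unlikely cause, since triplicates in the diffusive regime should expose scatter of that size. Box size is also unlikely, because its effect is corrected and, scaling inversely with viscosity just as diffusion does, is proportionally similar across the liquids. Fixed charges commonly make ionic liquids sluggish, but the Drude particles and scaled attraction address that for both anions.

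What differs between the anions is the origin of their parameters. Bis(trifluoromethylsulfonyl)imide has an established CL&P description, whereas tetracyanoborate combines borrowed Lennard-Jones terms with new charges. CHELPG fits the potential outside a molecule, so it determines exposed atoms best. Here boron is buried behind four cyano groups, and quite different boron, carbon and nitrogen charges can fit almost equally well. Overly negative nitrogens, or radii unsuited to their charges, would bind cations too tightly. At 298 K, thermal energy is about 2.5 kJ/mol, so adding only 3 kJ/mol to the barrier for exchanging neighbors slows motion roughly threefold. Density could still look reasonable, and the error would carry into CL&Pol. Both tetracyanoborate liquids would share it, so their agreement offers no independent confirmation.

The ether advantage is more credible, since it holds with both anions and fits the greater flexibility of ether chains.

The next step is to keep the ether cation and postpone choosing the anion, because the slowdown is more likely a parameter artifact than real. Simulate 1-ethyl-3-methylimidazolium tetracyanoborate with the same anion model and compare its density and viscosity with measured values. If it is too sluggish, refit the charges with restraints, revisit the nitrogen Lennard-Jones terms, and rerun both phosphonium tetracyanoborates before deciding what to synthesize.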